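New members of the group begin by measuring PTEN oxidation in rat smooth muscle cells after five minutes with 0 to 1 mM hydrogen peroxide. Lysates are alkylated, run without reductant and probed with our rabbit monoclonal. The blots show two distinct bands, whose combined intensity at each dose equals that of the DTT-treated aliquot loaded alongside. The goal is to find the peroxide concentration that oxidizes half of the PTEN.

The usual within-lane calculation suits this assay. It becomes misleading when oxidized PTEN escapes the antibody, as can happen after S-nitrosocysteine. Here peroxide produces the familiar disulfide band, and the pair accounts for the entire DTT signal, so both forms are being counted.

1. Select an unsaturated image, because intensity must be proportional to protein.
2. Identify the reduced band by its alignment with the DTT lane. The disulfide form runs below it because it is more compact.
3. Subtract nearby background from both bands, since background inflates a faint band disproportionately.
4. Record **100 × oxidized/(oxidized + reduced)** for every sample. Sharing a lane makes the two values independent of loading once they are expressed as a fraction.
5. Graph the values against peroxide concentration and read off where the curve crosses 50%. Repeat on separate days at the same cell density, because cells consume peroxide.

Compare the sum with the DTT lane again whenever you adopt another antibody or oxidant, since each pairing can behave differently.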